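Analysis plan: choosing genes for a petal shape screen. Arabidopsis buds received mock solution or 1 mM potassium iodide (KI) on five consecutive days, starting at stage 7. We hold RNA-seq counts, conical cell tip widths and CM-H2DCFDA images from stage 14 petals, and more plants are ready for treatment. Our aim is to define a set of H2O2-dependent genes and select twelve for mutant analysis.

Before labelling any gene H2O2-dependent, we must establish what the treatment changed. Repeated KI dosing lowers the H2O2 signal in mature petals but raises the superoxide signal, apparently because H2O2 restrains superoxide accumulation. Our expression differences could reflect either change. The rise is supported only by images and results differ among labs, so we will measure it before ordering mutants.

1. We will repeat the dosing schedule with mock, KI and 5 mM n-propyl gallate, a superoxide scavenger. Sibling stage 14 petals from each group will be divided between two dyes, both in 50 mM phosphate buffer at pH 7.4.
2. Superoxide samples will receive 40 µM dihydroethidium (DHE) for 30 minutes, with excitation at 514 nm and collection at 520–600 nm.
3. H2O2 samples will receive 10 µM CM-H2DCFDA for 30 minutes and three buffer washes, with excitation at 488 nm and collection at 500–570 nm.
4. We will set DHE gain on KI petals to avoid saturation and CM-H2DCFDA gain on mock petals, check the other groups, and lock the settings.
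5. We will measure the middle of the adaxial blade and, for each dye, divide background-subtracted treated intensity by background-subtracted mock intensity. KI should give a ratio below one for CM-H2DCFDA and above one for DHE. Propyl gallate should lower DHE. These are relative indicators, since neither dye is fully specific.

If DHE rises, we will report both changes and call the gene set "KI-responsive". To rank candidates, we will titrate propyl gallate into KI until DHE matches mock, then favour genes whose response persists. This follow-up is untested, and we must avoid overshooting because superoxide scavenging itself widens tips. The DHE rise alone will not be taken as proof that superoxide controls any gene.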